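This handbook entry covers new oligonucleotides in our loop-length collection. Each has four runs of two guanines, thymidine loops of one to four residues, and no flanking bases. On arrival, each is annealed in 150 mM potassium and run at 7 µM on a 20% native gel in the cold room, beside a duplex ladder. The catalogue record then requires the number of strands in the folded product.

Most people first mark anything slower than unfolded DNA as a dimer. However, monomeric chairs with anticlockwise loops can run there too.

1. Equilibrate cold for two weeks, because species settle slowly. Include a lithium sample, which runs slightly ahead of unfolded DNA in potassium.
2. Heat and cool 7 µM DNA at 0.2°C per minute, reading 295 nm. Hysteresis suggests multimers, but its absence is not proof of a monomer.
3. Read imino shifts, because monomers and symmetric dimers both give eight peaks. Several above 12.0 ppm indicate a two-tetrad monomer, while multimers lie mostly below 11.7 ppm.
4. Exchange into D2O. These monomers lose their imino signals immediately, whereas buried multimer tetrads stay detectable overnight.
5. Cut DNA and potassium tenfold, separately, to favour monomer peaks. Multimers present at NMR concentrations may be negligible at 7 µM.
6. Confirm any proposed slow chair by two-dimensional NMR, since few are firmly assigned.
7. Record the evidence and concentrations. If you have only a slow band, enter "unassigned".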